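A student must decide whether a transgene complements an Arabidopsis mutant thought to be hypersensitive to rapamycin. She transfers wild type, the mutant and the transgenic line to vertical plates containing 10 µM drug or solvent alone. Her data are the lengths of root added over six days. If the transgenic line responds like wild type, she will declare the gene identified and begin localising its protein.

**1. Why might matching totals fail to demonstrate rescue?**

Rapamycin inhibition on solid medium can end after one or two days, possibly as the drug precipitates. With constant control growth, an effect lasting two days out of six appears at a third of its real size. Differences between lines shrink too, so an unrescued line could pass for wild type.

**2. What should she measure instead?**

She should mark tips at transfer and at 24-hour intervals, then scan the plates and trace each segment. For every line, she divides the mean treated segment by its own mean solvent segment from the same day. Cumulative lengths would blur recovery. Since evidence for fading is narrow, plotting these ratios also checks whether it occurs on her medium.

**3. What would justify moving on to the protein?**

She should fix one window while the drug still acts, ideally from a pilot, and test the line-by-treatment interaction on log growth, allowing for plate. Rescue is supported if the mutant is clearly more inhibited there, while the transgenic line differs from the mutant and closely matches wild type.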